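A lipid sensor that stays in the cytosol of a plant root seems to say that its membrane target has not increased. Yet PtdIns(4,5)P2 can rise greatly without moving its sensor, possibly because native proteins bind the lipid first.

Similarly, the enzyme AirID attaches biotin to other proteins while appearing unlabelled itself, perhaps for want of exposed lysines. Each test carries an additional condition that real activity may not meet.

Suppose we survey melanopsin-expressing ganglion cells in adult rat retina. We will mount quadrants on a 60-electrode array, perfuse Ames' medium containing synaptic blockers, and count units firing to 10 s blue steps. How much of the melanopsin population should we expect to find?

Here the activity is photocurrent, and the condition, like sensor binding or self-labelling, is reaching spike threshold without help. Suspect an undercount favouring strong responders. In mice, blockade can find only a third of putative cells, though results differ among labs. The rat fraction needs checking as follows.

1. Design melanopsin-high and melanopsin-low spectra matched for rat cone opsins, both saturating rods.
2. Before drugs, interleave ten 10 s steps of each.
3. Pass units with greater late firing to the high spectrum and no equivalent onset increase. Widespread onset differences suggest poor matching or dim light.
4. Run blockade. Many spectral-only units would support the suspicion.
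5. Keep units passing either test as candidates, since in mice the spectral test also misses most blockade-positive cells.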